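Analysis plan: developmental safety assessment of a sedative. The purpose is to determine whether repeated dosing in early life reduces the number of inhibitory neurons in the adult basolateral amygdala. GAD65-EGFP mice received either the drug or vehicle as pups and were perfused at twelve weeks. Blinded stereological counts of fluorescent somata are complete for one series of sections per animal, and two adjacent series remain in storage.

Cell identity will be established before the groups are compared. Although this reporter is selective for interneurons in cortex, around a third of the cells it labels in this nucleus may be principal neurons. Raw totals would overstate interneuron numbers, and a change in labeled excitatory cells could be mistaken for inhibitory cell loss.

1. One stored series will be stained for CaMKII alongside interneuron markers. An inhibitory panel alone could not distinguish principal neurons from interneurons that failed to stain.
2. For each mouse, p will equal CaMKII-positive green cells divided by green cells scored. We will apply no fixed correction, because the expected fraction is weakly supported and treatment might alter it.
3. The other series will undergo Slc17a7 and Gad1 in situ hybridization, with EGFP detection, to verify the antibody assignments.
4. The primary outcome will be each animal's green total multiplied by its confirmed inhibitory fraction. Principal and unresolved cells will be tabulated separately.
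5. We will repeat the comparison using the green total multiplied by (1 − p), which includes unresolved cells.

Conclusions will cover only the interneurons that this reporter labels.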